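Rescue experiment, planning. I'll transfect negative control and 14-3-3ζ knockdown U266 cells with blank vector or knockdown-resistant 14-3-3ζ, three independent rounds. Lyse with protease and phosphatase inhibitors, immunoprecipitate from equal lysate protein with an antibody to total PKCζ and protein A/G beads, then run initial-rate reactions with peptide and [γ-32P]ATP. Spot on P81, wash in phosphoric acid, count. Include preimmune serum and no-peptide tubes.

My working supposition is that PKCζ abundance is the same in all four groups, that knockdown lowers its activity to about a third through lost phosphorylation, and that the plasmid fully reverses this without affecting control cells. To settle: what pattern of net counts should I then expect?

Expect three similar high values and one low one. Setting net counts for control cells with blank vector to 100%, control cells with 14-3-3ζ should give about 100%, knockdown cells with blank vector about 33%, and knockdown cells with resistant 14-3-3ζ about 100%. Preimmune and no-peptide tubes should be low and similar across groups.

P81 retains the basic peptide while the acid washes remove unused ATP. Under initial-rate conditions, background-subtracted counts are therefore proportional to the amount of PKCζ on the beads multiplied by its activity per molecule. The phosphatase inhibitors preserve the phosphorylation difference through lysis, so the less active enzyme should stay less active in the tube.

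Unequal recovery on the beads could also change the counts, but to mimic this pattern it would have to fall threefold in just one group, in all three rounds. With equal PKCζ abundance, equal lysate input and the same antibody against total protein, there is no good reason for that. Ordinary bead losses will add scatter, perhaps 10–20% as a rough estimate, without favouring any group.

The resistant construct escapes the knockdown and, on my supposition, restores phosphorylation fully, while control cells already have enough 14-3-3ζ and gain nothing from more. Absolute counts will vary between rounds as the 32P decays, so I'll compare groups within each round. In the order above, the ratio should be about 1 : 1 : 0.33 : 1.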